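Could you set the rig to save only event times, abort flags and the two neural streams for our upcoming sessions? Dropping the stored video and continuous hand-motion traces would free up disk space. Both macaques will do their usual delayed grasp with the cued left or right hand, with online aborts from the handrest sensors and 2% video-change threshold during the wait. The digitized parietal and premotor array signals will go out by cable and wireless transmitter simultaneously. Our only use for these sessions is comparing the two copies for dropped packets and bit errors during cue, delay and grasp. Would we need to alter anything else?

What does the comparison consume? As an illustration, 200 channels sampled at 30 kHz and 16 bits produce about 100 million bits per second in each copy. Even an error rate of one in a billion would then give hundreds of errors an hour, all identifiable from the neural streams alone. Because digitization precedes the split, any movement artifact picked up at the electrodes appears in both copies and cannot masquerade as a transmission error.

Is the remaining timing information fine enough? Packets span milliseconds or less, whereas cue, delay and grasp last hundreds of milliseconds or more. Event times can therefore assign nearly every fault to its epoch, and the long identical stretches between faults allow the copies to be aligned without video.

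Could the aborts stop working? The video threshold needs only the current frame and a recent or reference frame in memory, and the handrest sensors are also read live. Neither depends on hours of archived data. The request changes what is saved, so both continue to police the wait, and the flags record which trials ended early.

What is lost is the ability to find small movements below the 2% threshold, or to link a wireless dropout to a particular posture. The first would matter for interpreting delay activity as planning for one hand, and the second for diagnosing antenna shadowing. Neither is needed to count faults by epoch, which is the only use of these sessions. A dropout caused by movement still gets counted.

Nothing else needs altering. Save the event times, abort flags and both neural streams, and run the task as usual.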